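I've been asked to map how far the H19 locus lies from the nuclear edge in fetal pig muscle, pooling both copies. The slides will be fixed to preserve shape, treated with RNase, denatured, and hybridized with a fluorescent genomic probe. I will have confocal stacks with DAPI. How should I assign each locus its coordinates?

I would be treating a dot as an object's address, which goes wrong when the detected material can leave that object. Secreted antibody does this in single-cell capture assays, landing beside cells that never made it. Likewise, most single H19 RNA spots in this tissue lie away from both loci, probably through migration, and cannot locate an allele unaided.

That requires a separable product, though, and I have none. RNase removes the transcripts, and my probe pairs with the chromosome itself. I'll take each DNA spot's centre as its locus, measure the shortest three-dimensional distance to the DAPI boundary, and record both copies per nucleus.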